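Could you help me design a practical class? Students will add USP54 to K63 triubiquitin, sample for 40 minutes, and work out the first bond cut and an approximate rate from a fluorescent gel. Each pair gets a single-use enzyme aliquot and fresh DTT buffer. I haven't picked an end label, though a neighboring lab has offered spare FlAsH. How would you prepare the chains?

Repeated thawing often spoils class enzymes, but your single-use aliquots prevent that. I'd think more about the fact that students will see only reactions containing dye. When the means of watching a process also disturbs it, observers have nothing undisturbed to compare it with. Your neighbor's gift would put them in that position, because FlAsH impairs USP54, for reasons that may involve its affinity for thiols. Everyone would calculate too low a rate, and adding enzyme to fit the timetable would merely conceal the problem.

Use TAMRA–maleimide on a lone C-terminal cysteine in the proximal ubiquitin. React the chains with 1.1 equivalents in PBS with 1 mM TCEP for an hour at room temperature, add 5 mM DTT, and clean up by dialysis and size exclusion. Rehearse with 3 µM chains and 300 nM enzyme, running labeled and unlabeled substrate on one Coomassie gel. Once their time courses agree, adjust the enzyme to suit your 40 minutes.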